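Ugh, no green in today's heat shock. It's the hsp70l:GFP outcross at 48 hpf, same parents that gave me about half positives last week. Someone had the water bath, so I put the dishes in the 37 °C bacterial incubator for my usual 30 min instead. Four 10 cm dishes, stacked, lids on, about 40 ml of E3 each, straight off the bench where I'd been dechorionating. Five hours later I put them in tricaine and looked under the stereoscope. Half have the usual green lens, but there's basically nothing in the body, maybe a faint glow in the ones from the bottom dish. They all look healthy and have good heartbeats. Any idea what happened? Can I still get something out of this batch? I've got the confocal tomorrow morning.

They almost certainly never got hot enough. Air heats slowly, and stacked 40 ml dishes starting at room temperature would fall well short of 37 °C in 30 minutes. The faint glow in the bottom dish fits, since it touched the shelf, and the green lenses show that your carriers are there.

You can shock them again today:

- Rinse off the tricaine, pick the green-lens embryos and let them recover until they swim normally. Keep a few back as controls.
- Transfer them with minimal liquid into E3 already at 37 °C, about 20 to 30 per 50 ml tube.
- Give them your usual 30 minutes in the water bath, or up to an hour for a stronger signal, then return them to 28 °C.
- If the bath is still taken, use a heat block with about five embryos in 1 ml per tube, or stand tubes in a beaker of 37 °C water inside the incubator. Check the liquid with a thermometer.

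Expect GFP within two to four hours. It is stable, so a shock this evening suits a morning session. Screen before you go, and if they're dim, shock again at least three hours before imaging.

They'll be around 72 hpf and more pigmented. Adding 0.003% PTU now will limit further darkening, if your experiment allows it.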